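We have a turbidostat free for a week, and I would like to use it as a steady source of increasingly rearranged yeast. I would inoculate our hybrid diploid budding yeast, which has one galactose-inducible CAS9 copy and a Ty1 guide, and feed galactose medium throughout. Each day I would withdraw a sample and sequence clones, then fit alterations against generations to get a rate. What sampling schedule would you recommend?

Your whole week of cutting depends on one CAS9 copy that cells can lose. In this yeast, days of induction on plates kill nearly everything, and most survivors lack CAS9. They average about three alterations, much as after a few hours. A turbidostat would probably fill with such cells, and with their effective exposure unknown, your slope would not measure a cutting rate.

Give a batch culture 2 or 4 hours in 2% galactose, which most cells survive, and plate on glucose. For an approximate rate, assume one division and subtract events per uninduced, guide-bearing clone from events per pulsed clone.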